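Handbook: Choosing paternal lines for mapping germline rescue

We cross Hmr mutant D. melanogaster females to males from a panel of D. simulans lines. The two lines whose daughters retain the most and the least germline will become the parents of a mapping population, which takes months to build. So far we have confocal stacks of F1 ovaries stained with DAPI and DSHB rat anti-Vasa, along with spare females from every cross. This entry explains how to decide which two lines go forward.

Restain before ranking the lines. The rat monoclonal detects melanogaster Vasa but not simulans Vasa, and only the latter has been detectable in hybrid germaria and chambers through stage 3. A line with good rescue could therefore be chosen as the poor parent.

1. Validate a Vasa antibody on germaria of both pure species. This matters most, because the entire ranking depends on seeing either protein. For a rabbit polyclonal, try 1:500 after 30 minutes of fixation in 3.7% formaldehyde, remembering that polyclonals differ. Bright melanogaster controls, stained late hybrid chambers and whole-ovary Western bands are no substitute, since none demonstrates detection in hybrid germaria.
2. Match females for age and rearing temperature, and set the microscope on hybrid germaria. Simulans Vasa can be several times scarcer than melanogaster Vasa in hybrid ovaries, so settings chosen on brighter tissue may hide it.
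3. Co-stain every cross with the validated antibody and the monoclonal. Calculate the miss rate as germaria positive with the validated antibody but negative with the monoclonal, divided by all germaria positive with the validated antibody. The delay is unexplained and rests on limited qualitative evidence, so do not assume that it is equal across lines.
4. Verify empty germaria without relying on Vasa, because extensive real depletion is also expected. Traffic jam marks somatic cells. Alpha-spectrin shows round spectrosomes in stem cells and cystoblasts, and branched fusomes in cysts. Require both a spectrosome and niche position to call a stem cell, since differentiating cells can sit at the tip.
5. Calculate occupancy as occupied germaria divided by all germaria scored. Record the antibody and how ovaries were chosen, because scoring only developed ovaries can flatter a line.
6. Select the highest and lowest lines from these new values. Label negatives in the old stacks as "lacking detectable melanogaster Vasa," since they cannot establish germ cell loss.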